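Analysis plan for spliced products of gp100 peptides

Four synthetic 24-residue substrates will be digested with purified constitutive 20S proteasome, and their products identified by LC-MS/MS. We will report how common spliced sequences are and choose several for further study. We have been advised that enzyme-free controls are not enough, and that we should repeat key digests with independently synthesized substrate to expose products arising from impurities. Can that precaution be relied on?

Yes. A false spliced product cut from a faulty precursor becomes undetectable in a batch that lacks that precursor. Enzyme-free controls miss such products because they form only during digestion. Since two syntheses can share an error, we will search both undigested batches for faulty precursors, especially deletions.

We will remove control identifications and all products sharing a junction with a faulty precursor, then apply an eight-residue minimum to both product types.

Clean substrate does not make a pooled share representative of proteins. About half of unique products retaining a substrate end score as spliced, compared with about one in eight elsewhere, which inflates totals from short substrates. Products containing residue 1 or 24 in any segment will therefore be counted as terminal and the remainder as internal, with the spliced fraction reported for each.

Shortlisted products will then be sought in digests of the second batch. Those that disappear will be dropped, and those that recur with no matching precursor will advance to further study.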